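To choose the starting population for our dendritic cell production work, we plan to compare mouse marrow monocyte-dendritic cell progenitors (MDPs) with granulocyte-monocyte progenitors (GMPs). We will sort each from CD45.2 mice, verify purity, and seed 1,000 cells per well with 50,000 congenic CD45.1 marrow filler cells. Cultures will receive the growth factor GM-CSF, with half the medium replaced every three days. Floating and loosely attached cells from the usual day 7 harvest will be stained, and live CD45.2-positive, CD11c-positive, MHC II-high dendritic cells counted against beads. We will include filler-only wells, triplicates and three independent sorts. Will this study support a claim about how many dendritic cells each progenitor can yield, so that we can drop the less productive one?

Your filler cells will respond to GM-CSF and make dendritic cells of their own, but the CD45.2 gate and filler-only wells deal with that. They also consume nutrients, although at fifty fillers per progenitor both groups start in much the same environment. Sort contamination seems a similarly small concern, given your purity checks and three independent sorts.

The harder issue is that each well holds a passing wave of cells. Progenitors divide, differentiate and mature, and mature dendritic cells survive only a few days. The day 7 count is therefore everything made so far, minus whatever has died, stuck down or left with the changed medium. Day 7 is customary for whole marrow, which blends many developmental stages, whereas a sorted population will move through more nearly in step.

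There is no reason to assume that your two waves coincide. MDPs may produce dendritic cells early and be declining by day 7, while GMPs may still be expanding or passing through monocyte stages. With divisions every 12 to 24 hours, a two-day offset could shift counts fourfold or more, enough to reverse the ranking. Replicates would reproduce that offset faithfully, making a difference in timing look like a reliable difference in capacity.

Cell identity also shifts along the way. GM-CSF cultures generate macrophages that express CD11c and MHC II. Your MHC II-high gate excludes many of them, but activated ones can enter it, and not necessarily equally from both progenitors.

As designed, the study supports a claim about recovery on day 7, and I am confident it cannot establish how many cells each progenitor can yield. Before dropping either, harvest parallel wells every two days from day 3 to about day 13, continuing if counts are still rising, and add CD115 and CD64 to help exclude macrophages. Then choose by comparing each population's yield per seeded cell at its own best harvest time.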